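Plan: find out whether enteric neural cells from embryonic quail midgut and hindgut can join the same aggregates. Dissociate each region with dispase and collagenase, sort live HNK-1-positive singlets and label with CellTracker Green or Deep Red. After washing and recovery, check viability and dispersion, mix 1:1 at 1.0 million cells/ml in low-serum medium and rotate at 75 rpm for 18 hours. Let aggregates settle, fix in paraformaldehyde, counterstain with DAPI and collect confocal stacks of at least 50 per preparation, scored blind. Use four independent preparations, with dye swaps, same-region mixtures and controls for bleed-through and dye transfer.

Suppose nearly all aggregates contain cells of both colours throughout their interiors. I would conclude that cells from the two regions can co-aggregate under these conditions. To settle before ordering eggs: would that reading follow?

The claim we are testing is that midgut and hindgut cells can end up in the same aggregate, so let us ask what else could put two colours inside one. Dye might pass between cells, or one channel might leak into the other, making an aggregate from a single region look mixed. Both possibilities have their own controls. Green and far-red signals also fade differently with depth, but the dye swaps separate that from regional origin, and losing a colour would tend to hide mixing.

Could the clusters have formed some other way? Undissociated fragments would carry only one colour, since we sort singlets and label each region separately. Settling and fixation might stick neighbouring aggregates together, but we would then expect adjoining blocks of colour. Confocal stacks can distinguish that from both colours running through the interiors of nearly all aggregates.

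Next, we should consider how the populations differ besides position. Neural crest cells reach the hindgut later, so HNK-1 sorting may collect different proportions of progenitors, neurons and glia, and digestion may affect their surface proteins unequally. Rotation also forces encounters, and 18 hours may be too short for cells to segregate. Same-region mixtures would not remove all these effects, which would matter if we claimed equal adhesiveness, an absence of regional preference or similar behaviour in the embryo. We are claiming only that these sorted cells can join together under these conditions, and that holds even if they differ in maturity or would separate later. Dead cells releasing sticky DNA could cause passive clumping, but live sorting and the viability check make that an unlikely general explanation, and DAPI should reveal widespread nuclear breakdown.

I am confident that the reading would follow from the result you describe. The risk of falsely seeing co-aggregation is low, and the conclusion stays within what the experiment measures. We can order the eggs and go ahead as planned.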